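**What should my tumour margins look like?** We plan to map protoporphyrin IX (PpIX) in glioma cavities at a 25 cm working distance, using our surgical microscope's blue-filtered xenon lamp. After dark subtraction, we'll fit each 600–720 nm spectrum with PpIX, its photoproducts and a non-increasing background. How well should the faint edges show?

**Best answer.** You have decided the shape of one component before seeing the data. If that decision is wrong, the adjustable terms have to make up the difference. Pollutant uptake by plastics is a good example: force a single exponential through zero, and an early burst inflates the rate constant while the curve still looks fine.

Your decision is that the background never rises. Autofluorescence does fall, but lamp light leaks through the blue filter, reflects off tissue and grows towards the red. Where it dominates, your background will sit too high at the short end, around the main PpIX peak. Expect wider uncertainties and probably margins that look too narrow.

Dark subtraction won't remove leakage, so fit the background as b₀ + b₁(λ − 660)/60, letting b₁ take either sign at every pixel. Keep the fluorophore amplitudes nonnegative. Then calculate the 99.99% confidence half-width h of each PpIX amplitude a, and display only pixels where a exceeds h.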